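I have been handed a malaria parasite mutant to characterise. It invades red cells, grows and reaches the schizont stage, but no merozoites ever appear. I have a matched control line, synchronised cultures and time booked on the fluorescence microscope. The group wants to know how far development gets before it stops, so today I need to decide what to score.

Ordinarily I would count Hoechst spots as nuclei, but that could conceal a failed final division, because segregated chromosome sets can share one envelope. Even a nearly complete block might look mild.

I will therefore keep two tallies from each late culture, Giemsa nuclei and Hoechst foci, using identical bins and comparing mutant with control within each stain. If foci stay plentiful while Giemsa nuclei fall short, I will suspect segregation without division. That interpretation has little direct support, and Giemsa may merge neighbours, so I must image the envelope before asserting it.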